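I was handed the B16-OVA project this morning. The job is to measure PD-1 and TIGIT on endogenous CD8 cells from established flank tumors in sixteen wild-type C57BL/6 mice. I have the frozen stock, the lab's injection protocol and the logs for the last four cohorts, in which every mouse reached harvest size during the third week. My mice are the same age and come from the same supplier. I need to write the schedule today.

The main thing is to implant exactly as the lab already does, with the same stock, passage range, cell number and site.

Ovalbumin did make me pause. A strong antigen can provoke an early CD8 response that rejects grafts and leaves too few tumors to analyze. When that happens, one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can rescue take, with CD8 cells returning by about three weeks. But our logs show every mouse reaching harvest size, so I have no losses to prevent. Depleting would only add doubt about whether the returning cells have their usual repertoire and residency phenotype.

I will therefore leave immunity intact. I will check viability, inject all sixteen mice and measure tumors regularly, harvesting in the third week or earlier if humane endpoints require it. The panel will include PD-1, TIGIT and a SIINFEKL multimer. I will weigh each tumor to report CD8 cells per gram, and save cells for peptide-stimulated interferon gamma, because surface markers alone will not tell me about function.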